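Changing one arginine stops yeast's origin recognition complex from hydrolysing ATP. In stringent assays it also abolishes ATP's stimulation of DNA binding, so experiments with this mutant make hydrolysis look more important than it is.

Swapping a protein's phosphorylation sites for alanine can similarly loosen a partner bound nearby, probably because the partner touches those residues. Each alteration causes two losses, which get counted as one.

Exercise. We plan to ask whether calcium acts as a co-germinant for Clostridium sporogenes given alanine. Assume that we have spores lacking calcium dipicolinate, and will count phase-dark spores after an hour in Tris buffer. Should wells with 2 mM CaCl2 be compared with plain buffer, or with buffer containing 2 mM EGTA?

Solution. One option removes all available calcium to test a single role, so any other role would be lost and mistaken for it. EGTA resembles the mutations, and could make a signal seem necessary where none is. In Clostridioides difficile, germination appears to need low-micromolar calcium, probably as a cofactor, well below co-germinant levels. For C. sporogenes, this is only a suspicion.

Choose plain buffer with no added calcium, which preserves the trace. Then titrate EGTA separately, starting with zero to 50 µM. If it inhibits, take the lowest blocking dose and test equimolar CaCl2 with and without it. If this species has a distinct trace requirement, that calcium should restore some germination without stimulating on its own.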